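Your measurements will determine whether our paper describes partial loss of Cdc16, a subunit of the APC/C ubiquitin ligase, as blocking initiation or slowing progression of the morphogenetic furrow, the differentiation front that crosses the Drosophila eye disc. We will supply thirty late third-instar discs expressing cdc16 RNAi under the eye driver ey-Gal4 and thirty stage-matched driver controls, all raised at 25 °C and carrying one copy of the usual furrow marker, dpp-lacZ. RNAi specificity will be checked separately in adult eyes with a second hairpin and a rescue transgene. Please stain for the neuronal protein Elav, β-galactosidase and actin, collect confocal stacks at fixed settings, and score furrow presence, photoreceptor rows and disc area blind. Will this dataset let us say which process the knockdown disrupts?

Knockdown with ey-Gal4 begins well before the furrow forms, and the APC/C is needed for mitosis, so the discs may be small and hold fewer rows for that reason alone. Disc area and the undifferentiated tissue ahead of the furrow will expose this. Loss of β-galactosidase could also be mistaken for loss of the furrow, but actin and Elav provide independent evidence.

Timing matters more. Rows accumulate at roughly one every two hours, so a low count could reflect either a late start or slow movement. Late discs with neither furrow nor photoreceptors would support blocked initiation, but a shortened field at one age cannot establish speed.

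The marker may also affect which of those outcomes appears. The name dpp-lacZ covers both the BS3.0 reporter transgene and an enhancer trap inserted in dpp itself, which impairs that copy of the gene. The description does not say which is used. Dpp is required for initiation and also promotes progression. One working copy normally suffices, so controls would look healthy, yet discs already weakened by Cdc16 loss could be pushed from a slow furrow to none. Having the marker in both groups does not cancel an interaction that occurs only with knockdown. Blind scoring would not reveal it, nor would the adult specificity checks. The separate transgene cannot be assumed neutral either. It leaves both copies of dpp intact, but its added regulatory sequences might compete for transcription factors, or its chromosome might carry a modifier. These are only candidate mechanisms, and the description offers no way to rank their likelihood. That dpp-lacZ really can make a poorly advancing furrow fail to appear is an empirical point, beyond what the genotypes alone could predict. The evidence is thin and the cause unsettled. Comparing the same knockdown with and without the marker tests it directly, since a lower fraction of discs with furrows among carriers would implicate the reporter chromosome.

The dataset as designed cannot securely identify the process. Add knockdown and control discs lacking dpp-lacZ, scored by Elav and actin, and collect them at two or three timed ages. Let those discs decide the wording, with absent or late onset indicating an initiation defect and slower addition of rows indicating impaired progression. That should support a sound classification, although both processes may prove affected.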